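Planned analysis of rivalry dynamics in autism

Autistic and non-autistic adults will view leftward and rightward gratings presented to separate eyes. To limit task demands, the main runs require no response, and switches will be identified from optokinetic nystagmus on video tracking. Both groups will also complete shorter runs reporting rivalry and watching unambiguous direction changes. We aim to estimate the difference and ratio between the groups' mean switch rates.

We expect raw contrasts to be conservative if recording quality is similar. Nystagmus detectors can correlate strongly with reports while inflating low rates and deflating high ones, plausibly through steady false detections combined with proportional misses.

For each group, detected rate M will be regressed on the reported rate of transitions between exclusive percepts, yielding slope h and intercept f. Because response noise also attenuates slopes, estimates will be checked against the unambiguous runs and against chance-adjusted event matching within a lag-centered 1.5-second window. Smoothing will be reconsidered only if misses concentrate at short intervals.

If coefficients, blinks and tracking loss are comparable, the primary estimates will be (M2 − M1)/h and (M2 − f)/(M1 − f). Otherwise, each group will receive its own correction, (M − f)/h, since surplus false detections in the faster group could widen the gap.

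A participant bootstrap will span calibration and comparison, and uncorrected results will accompany corrected ones. Compression has not been widely tested, so we will verify the correction in held-out observers. Its transfer to response-free runs remains an assumption.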